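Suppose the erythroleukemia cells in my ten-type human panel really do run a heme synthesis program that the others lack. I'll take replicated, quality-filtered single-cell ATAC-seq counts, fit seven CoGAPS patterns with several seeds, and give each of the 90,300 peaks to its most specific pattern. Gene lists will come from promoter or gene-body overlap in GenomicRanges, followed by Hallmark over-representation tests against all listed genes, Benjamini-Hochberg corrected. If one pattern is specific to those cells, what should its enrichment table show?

If I imagine this table misleading me despite clean replicates and stable seeds, I look first at the step from peaks to genes, because every run would share its errors. Direct overlap drops intergenic enhancers and credits intronic ones to their host gene. The major alpha-globin enhancers, for example, sit inside NPRL3. To erase the result, though, this would have to disconnect most erythroid genes from their specific peaks. Many, including ALAS2, FECH and SLC4A1, have GATA1-bound elements in their own promoters or introns. With about 200 genes in the Hallmark heme set, I expect plenty to survive.

Next I wonder about gene length. Long genes collect more peaks and enter lists more easily, which an ordinary over-representation test ignores. That could lift some unrelated sets, but it affects all seven patterns, and a background of all listed genes partly absorbs it. I doubt it would outrank a coordinated erythroid program.

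Copy number is another thing that replicates would faithfully reproduce, since amplified regions in a leukemia line can look specifically accessible. Those regions mostly contribute functionally unrelated neighbors, however, and would have to swamp the list to hide the signal. Modest dilution seems much likelier.

So I expect HALLMARK_HEME_METABOLISM at or near the top of that pattern's table, most likely first, with more overlapping genes than chance predicts and an adjusted p-value below 0.05. It should be weak or absent in the non-erythroid patterns. The overlap should mix synthesis enzymes with red-cell membrane genes and regulators, because the set covers erythroid differentiation broadly. I would look for ALAS2, ALAD, HMBS and FECH among the contributing genes, and read the result as accessible chromatin consistent with the heme program, giving less weight to any marginal sets beneath it.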